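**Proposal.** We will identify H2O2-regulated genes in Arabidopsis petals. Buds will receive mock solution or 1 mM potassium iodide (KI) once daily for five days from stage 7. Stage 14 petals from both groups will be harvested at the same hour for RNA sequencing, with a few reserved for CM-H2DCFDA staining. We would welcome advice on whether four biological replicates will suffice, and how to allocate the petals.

**Review.** Daily expression rhythms are the usual objection to such comparisons, but your common harvest time answers it. The weaker point is that the gene list is defined by one chemical, whose target is metabolically tied to other signals. Whatever those signals do will appear under the target's name, and will reproduce faithfully in every replicate.

Pharmacology offers a warning in DL-AP5. Given to block a neuronal glutamate receptor, it also enhances an acid-sensing channel under mild acidity, so a changed current can be ascribed to the wrong protein.

In your petals the second signal is superoxide. Genes responding to it would be labelled H2O2-regulated, while genes pulled in opposite directions might vanish from the list.

This KI schedule can raise the superoxide signal while lowering H2O2, so you may be comparing two different oxidant balances. The mechanism is unknown and other labs' results are mixed, which makes your own measurement necessary.

Four replicates are a reasonable start, but before buying more, reserve sibling petals from every batch for two stains. Use 40 µM dihydroethidium for superoxide alongside 10 µM CM-H2DCFDA, each for 30 minutes. Plan for stronger dihydroethidium fluorescence after KI by setting its gain on that group. Call the genes KI-responsive, and publish both treated-to-mock ratios beside the list.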